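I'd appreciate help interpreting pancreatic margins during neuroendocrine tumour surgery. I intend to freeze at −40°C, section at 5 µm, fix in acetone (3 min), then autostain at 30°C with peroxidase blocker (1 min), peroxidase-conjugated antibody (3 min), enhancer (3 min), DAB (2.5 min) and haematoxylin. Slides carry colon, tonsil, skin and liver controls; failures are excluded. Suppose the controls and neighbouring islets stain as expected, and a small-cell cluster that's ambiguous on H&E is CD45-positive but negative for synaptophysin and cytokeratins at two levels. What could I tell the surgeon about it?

Acetone fixes by precipitating proteins without cross-linking them, so epitopes in frozen sections remain accessible without retrieval. A directly conjugated antibody with an enhancer can therefore give useful staining within minutes. CD45 marks leukocytes, whereas pancreatic neuroendocrine tumours are CD45-negative and nearly always express synaptophysin and cytokeratins.

With so short a protocol, the natural question is whether weak staining could hide tumour or background could mimic CD45. For that to mislead you here, two tumour markers would have to fail in this cluster at both levels while CD45 was falsely positive in the same cells. The neighbouring islets show that neuroendocrine cells stain in this very tissue under these conditions, and the on-slide controls confirm that the reagents worked. Endogenous peroxidase or general stickiness should also have coloured the cluster on the synaptophysin and cytokeratin slides, which are clean. Technical failure is therefore not a credible explanation for this pattern.

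You can report the cluster as leukocytes, most likely a benign lymphoid aggregate. Suitable wording would be: "The small-cell focus at the margin is lymphoid, with no evidence of neuroendocrine tumour on frozen section and rapid immunostaining." Provided the rest of the margin is clear on H&E, call it negative, with permanent sections to follow as usual. This focus gives the surgeon no reason to take more pancreas.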